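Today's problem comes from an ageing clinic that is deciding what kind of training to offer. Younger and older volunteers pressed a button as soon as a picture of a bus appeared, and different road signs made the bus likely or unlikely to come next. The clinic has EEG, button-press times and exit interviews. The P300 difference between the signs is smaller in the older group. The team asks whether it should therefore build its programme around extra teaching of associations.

Before you choose a programme, find out whether that difference survives when speed is equal, and whether speed alone recreates it. Why? People who know what a sign means get ready on only some trials, and the larger P300 seems to accompany those trials. An older volunteer who prefers to wait and see could look like a poor learner, and you would end up teaching her what she already knows.

So take the correctly detected buses and give each preceding sign its response time. Within each age group, separate early from late blocks, and those who could explain the signs from those who couldn't. Measure the parieto-occipital P300 at 300–600 ms and our preparation marker, the central contingent negative variation, at 600–900 ms. The bus must arrive after both.

Now give every unlikely-sign trial a likely-sign partner from the same volunteer, with a response time within 5 ms. Choose the closest in the session and never reuse it. Average likely minus unlikely, then do it again at 10 and 15 ms. Next, split each volunteer's likely-sign trials into thirds by speed, pair the outer thirds, and average fast minus slow.

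Compare both with the original difference, bootstrapping whole participants for your intervals. Search outside the windows with cluster-based permutation tests.

Then audit the pairs. Do the response times overlap, and are they balanced after matching? Do people who ignore the signs dominate? Does dropping any between-person pairs change things? Do unaware volunteers show a speed effect, suggesting plain alertness?

If the matched effect disappears and the speed effect mirrors the original, you are seeing cue use, so base the teaching decision on interviews or a forced-choice test. Survival at all three tolerances supports sensitivity beyond speed. Published results are mixed, so let the clinic's own data decide. And remember that sparse pairs can miss small signals, rank individuals poorly and never prove causation.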